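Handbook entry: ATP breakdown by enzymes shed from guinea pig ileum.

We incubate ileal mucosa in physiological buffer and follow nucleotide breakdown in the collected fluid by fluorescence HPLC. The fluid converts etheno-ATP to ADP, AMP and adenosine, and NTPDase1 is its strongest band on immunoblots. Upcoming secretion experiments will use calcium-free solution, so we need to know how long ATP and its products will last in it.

1. Collect enzymes in normal buffer and remove the mucosa, so that changing ions cannot alter release.
2. Concentrate 3 ml to 80 µl on a 10 kDa filter, wash twice with test buffer, and make up to 200 µl. Wash controls equally, because spins can cost activity.
3. Compare 1.8 mM Ca²⁺ plus 1.2 mM Mg²⁺, calcium alone, magnesium with 5 mM EGTA, and EGTA alone, to separate the ions' contributions. EGTA plus 5 mM EDTA is the negative control.
4. **Run 2 µM etheno-ATP and etheno-ADP separately at 37°C.** NTPDase1 accepts either ion, but a mixture may behave differently. Magnesium with EGTA can accelerate ATP breakdown while blocking ADP breakdown. Direct ATP-to-AMP cleavage by ENPPs could conceal that block in an ATP-only assay.
5. Sample every two minutes for ten minutes, then periodically to an hour. Stop reactions in cold pH 4 buffer.
6. Plot 100 × each species / total etheno-purines alongside enzyme-free blanks, which reveal spontaneous breakdown.

This opposing response is known from bladder enzymes, and laboratories disagree, so establish both directions for ileum yourself.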